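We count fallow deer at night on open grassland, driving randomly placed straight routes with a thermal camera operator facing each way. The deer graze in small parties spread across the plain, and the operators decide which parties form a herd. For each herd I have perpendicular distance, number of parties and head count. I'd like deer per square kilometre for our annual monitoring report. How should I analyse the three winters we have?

Start by finding out whether deer, as well as herds, become scarcer with distance. When you drive through a spread of animals, each operator may log a share, while the same spread far away becomes one herd. You get fewer, bigger herds at range even if the cameras miss nothing. Standard distance sampling would then restore animals you already have, and adding herd size to the model won't prevent it.

1. Cut distance into equal bands, perhaps 50 metres wide. Plot total parties and total deer in each, for every winter and overall. Compare these with herd counts and mean herd size.
2. Bootstrap routes, in case one enormous herd is propping up an outer band.
3. If totals stay flat to w, use a strip transect: density = deer within w/(2wL), with w and driven length L in kilometres. Bootstrap the interval, and make sure a smaller w gives a similar answer.
4. If totals fall, tighten the strip or fit a detection function, ideally to individual parties.

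Call the result an index, since hidden deer may be missed at any range.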